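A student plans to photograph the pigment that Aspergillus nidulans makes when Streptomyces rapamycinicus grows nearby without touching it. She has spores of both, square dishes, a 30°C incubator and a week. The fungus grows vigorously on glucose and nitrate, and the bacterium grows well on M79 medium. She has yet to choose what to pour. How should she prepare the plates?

Her choice will set how many consumers depend on one limited delivery. Wherever consumers share a supply, adding more can push some below what they need to perform. A viral RNA polymerase offers a comparison: adding a nucleotide can stop it extending a poorly seated primer, probably because the two contend for one site.

Here the supply is a bacterial inducer, and the consumers are fungal cells. Nutrients throughout the dish, even at the level of standard minimal medium, produce dense growth with barely visible induction, possibly because too little reaches each cell. Her photographs would miss a real response.

She should keep the mycelium thin by pouring buffered salts agar without added carbon or nitrogen. She then cuts two 15 mm wells, trying several separations. The fungal well receives minimal agar with 1% glucose and 10 mM nitrate, and the bacterial well receives M79 agar. Each gets 1 µL of spores, at 5 × 10⁶/mL and 5 × 10⁸/mL respectively. At about seven days she photographs the facing edge beside a fungus-only control.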